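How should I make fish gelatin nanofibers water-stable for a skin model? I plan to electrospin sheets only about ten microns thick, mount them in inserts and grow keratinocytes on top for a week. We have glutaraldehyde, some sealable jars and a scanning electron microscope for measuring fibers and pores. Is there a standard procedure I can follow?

Most people stand the bare sheet over glutaraldehyde solution, but that damp vapor can weld fibers together, and such a thin sheet can be awkward to mount.

Porcine gelatin spun onto a thick layer of polyvinylpyrrolidone (PVP) fibers retains its fiber form and width for one to two hours in room-temperature vapor. The PVP becomes a brittle, soluble film, and it perhaps acts as a moisture sink, unless it just pins the fibers down or they would have lasted unaided. Expect similar behavior from fish gelatin, but verify it, including its lifetime in saline.

In one session, spin sheets with no backing, on foil, and on about 175 µm of PVP. Give each 90 minutes over 25% glutaraldehyde in its own matching sealed jar in a hood. Backed porcine gelatin needs about this much to last beyond a week. Mount dry, soak off the PVP, quench with glycine and wash. Compare fiber widths and pore areas as spun, crosslinked and washed.

Go without backing if those sheets stay fibrous and mountable. Otherwise, make PVP your first attempt.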